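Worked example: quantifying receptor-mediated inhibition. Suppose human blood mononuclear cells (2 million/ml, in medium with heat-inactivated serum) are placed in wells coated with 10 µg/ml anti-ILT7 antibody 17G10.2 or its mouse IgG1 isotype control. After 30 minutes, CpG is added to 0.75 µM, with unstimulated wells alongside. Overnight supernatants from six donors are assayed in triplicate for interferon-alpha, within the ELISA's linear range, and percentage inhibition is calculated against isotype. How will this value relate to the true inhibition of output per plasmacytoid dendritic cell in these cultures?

The interferon-alpha starts almost entirely in plasmacytoid dendritic cells. B cells also sense CpG but contribute very little of this cytokine, and ILT7 is essentially restricted to the plasmacytoid population. Each donor's paired wells receive the same suspension, so the starting number of producers cancels in the ratio. Selective loss of those cells could mimic inhibition, but halving the signal would require losing about half of them before they secreted. That is unlikely with immobilized mouse IgG1 and heat-inactivated serum. Cells that merely stick to the coating still secrete into the sampled medium.

Once released, some interferon binds receptors on surrounding cells and is internalized. A proportional loss cancels, whereas a fixed loss takes relatively more from the inhibited wells and exaggerates inhibition. As a rough estimate, two million cells with a thousand receptors each could bind about 60 pg per ml, or perhaps a few hundred with overnight turnover. An effective interferon-inducing CpG usually yields thousands to tens of thousands of pg/ml. Removing 200 from true outputs of 10,000 and 3,000 pg/ml would shift inhibition only from 70% to about 71%. This sink would matter only if the isotype response were itself weak.

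The remaining interferon is reasonably stable overnight and passes into the ELISA, which may recognize some subtypes better than others. To distort the ratio, ILT7 would have to change the subtype mixture substantially. It acts upstream on their shared induction pathway, so the fraction detected should be similar in both conditions.

The calculated percentage should therefore closely approximate the true average inhibition of output per plasmacytoid dendritic cell, with no correction needed for their rarity. For each donor, subtract the unstimulated background and calculate 100 × (1 − anti-ILT7/isotype). This average covers both fewer cells responding and less secretion from each responder.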